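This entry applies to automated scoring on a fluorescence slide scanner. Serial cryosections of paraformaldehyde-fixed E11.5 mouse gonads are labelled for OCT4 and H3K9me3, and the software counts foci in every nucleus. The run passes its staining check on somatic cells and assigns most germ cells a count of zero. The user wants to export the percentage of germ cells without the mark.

Exporting now would count germ cells that retain H3K9me3 as negative. Routine fixation can leave the mark undetectable in these cells while somatic staining stays normal, so the passed check offers no protection. Wash unstained sections in PBS, post-fix them in 4% paraformaldehyde for 30 minutes at 37 °C, rinse, stain and rescan. Do not substitute antigen retrieval. Scan a routine slide at the same settings to see the effect of fixation. Accept absence only if drying-down nuclear spreads from fresh gonads also show it.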